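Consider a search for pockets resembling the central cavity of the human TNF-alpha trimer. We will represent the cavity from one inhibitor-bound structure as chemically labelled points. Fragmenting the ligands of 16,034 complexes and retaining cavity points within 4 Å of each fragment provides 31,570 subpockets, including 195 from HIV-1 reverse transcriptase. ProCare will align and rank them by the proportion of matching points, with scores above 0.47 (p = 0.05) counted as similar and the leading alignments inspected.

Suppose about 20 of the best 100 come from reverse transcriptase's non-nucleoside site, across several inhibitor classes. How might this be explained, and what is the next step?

ProCare matches local shape and chemical labels, so unrelated proteins can score well if they offer a fragment similar surroundings. Reverse transcriptase supplies about 0.6% of the library, making 20 of the top 100 a roughly thirtyfold enrichment. Repeated structures of one site are not independent discoveries, and many copies of one ligand could multiply a single lucky match. Here, though, the match recurs across inhibitor classes, which points to a persistent feature of the site.

The likely explanation is a real local resemblance. Both cavities are buried, hydrophobic and rich in aromatic residues, particularly tyrosines, so they could accommodate similar ring systems without sharing a fold or ancestry.

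The next step is to use the leading alignments to place the fragments in TNF, and select parent inhibitors that fit without serious clashes. Test several from different classes for direct binding to the trimer, for example by surface plasmon resonance, with a known cavity ligand as a positive control. Saturable binding would justify testing whether they inhibit TNF signalling.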